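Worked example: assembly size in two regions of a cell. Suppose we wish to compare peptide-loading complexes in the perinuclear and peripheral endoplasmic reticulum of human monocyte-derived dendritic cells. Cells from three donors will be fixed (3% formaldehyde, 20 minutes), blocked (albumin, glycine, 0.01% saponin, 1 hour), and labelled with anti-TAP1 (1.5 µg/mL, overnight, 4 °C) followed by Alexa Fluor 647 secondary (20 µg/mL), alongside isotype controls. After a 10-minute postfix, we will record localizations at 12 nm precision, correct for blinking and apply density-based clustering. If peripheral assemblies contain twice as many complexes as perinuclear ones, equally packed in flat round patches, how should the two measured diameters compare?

Brief formaldehyde fixation can leave some membrane proteins mobile, allowing antibodies to draw them together before the postfix, and it can shrink structures slightly. To create or erase a regional difference, though, it would have to act quite differently on the two regions. Here the same protein, in the same continuous membrane, receives the same treatment, and fixative crosses a cell in far less than 20 minutes. Fixation may shift the absolute sizes, but it is unlikely to change the comparison.

At equal packing, twice as many complexes occupy twice the area. Diameter scales with the square root of area, so the underlying ratio is √2, or about 1.41. The antibodies and the 12 nm precision broaden both outlines, bringing the measured ratio somewhat closer to one. As a rough illustration, patches of 100 and 141 nm, each broadened by 20 nm, give 1.34, and smaller patches give less.

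Peripheral assemblies should thus measure wider, at up to about 1.4 times the perinuclear diameter.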